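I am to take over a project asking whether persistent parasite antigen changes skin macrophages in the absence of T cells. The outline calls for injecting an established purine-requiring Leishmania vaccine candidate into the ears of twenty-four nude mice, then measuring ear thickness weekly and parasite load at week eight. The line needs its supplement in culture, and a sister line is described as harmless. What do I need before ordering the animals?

Neither reassurance tells me what this line does in nude mice. In Toxoplasma, the auxotroph OMP multiplies in Rag1−/− mice and kills them without reverting, although they reportedly tolerate another uracil auxotroph. I cannot borrow the sister line's reputation, then, and a quiet flask will not settle it either.

I will start with four nude and four matched wild-type mice at the planned dose and site. Three uneventful weeks would be too short, so I will follow them for all eight, with humane endpoints covering ulceration, weight and condition. Any mouse that sickens gets a parasite count. Since I want a source of antigen that does not expand, I also need a few extra animals for early and late loads.

Whatever I recover, I will wash and culture with and without the supplement. If it grows without, I need a new stock. If it stays dependent but loads climb or mice become ill, I will change the line or dose and pilot again. Healthy mice with flat or falling loads mean I order the twenty-four.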